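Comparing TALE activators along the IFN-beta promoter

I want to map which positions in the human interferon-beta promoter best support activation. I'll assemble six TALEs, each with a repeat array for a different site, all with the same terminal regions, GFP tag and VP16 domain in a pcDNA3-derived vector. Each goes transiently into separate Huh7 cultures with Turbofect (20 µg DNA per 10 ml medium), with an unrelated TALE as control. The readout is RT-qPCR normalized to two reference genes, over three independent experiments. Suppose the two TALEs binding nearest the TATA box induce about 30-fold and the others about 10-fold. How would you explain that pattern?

Comparing activators at equal plasmid doses works best for closely matched proteins acting on accessible DNA, as in reporter assays. It assumes that equal DNA gives similar amounts of protein and that each target can be reached.

The first concern is therefore abundance. The two proximal TALEs would need to be roughly three times as plentiful as the rest, or more if binding is approaching saturation, as it may with strong transient expression. Yet all six share their vector, termini, tag and activation domain, and their repeats differ mainly at two residues each. Modest variation is likely, but a threefold excess falling on exactly the two proximal constructs is not. GFP intensity offers an easy confirmation.

The second is that this promoter is in chromatin, so occupancy could vary with accessibility as well as array affinity. However, the interferon-beta enhancer is largely nucleosome-free, while a positioned nucleosome adjoins the TATA box and covers the start site. Accessibility is thus unlikely to favour the proximal sites, and affinity has no particular reason to track position.

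The likeliest explanation is a real position effect. All six sites support activation relative to the unrelated TALE, but VP16 tethered near the TATA box is better placed to recruit TFIID, Mediator and chromatin-modifying complexes to the core promoter, giving about three times more transcript. The proximal sites are the best of those tested, although the pattern alone does not identify which recruitment step benefits.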